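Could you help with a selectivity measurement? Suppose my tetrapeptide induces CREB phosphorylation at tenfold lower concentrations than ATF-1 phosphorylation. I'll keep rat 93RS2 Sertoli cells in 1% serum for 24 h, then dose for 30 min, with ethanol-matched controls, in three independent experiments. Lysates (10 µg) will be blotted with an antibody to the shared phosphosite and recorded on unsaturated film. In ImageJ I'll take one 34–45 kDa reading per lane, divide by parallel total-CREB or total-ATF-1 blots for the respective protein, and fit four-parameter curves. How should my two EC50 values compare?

An antibody to the shared phosphosite detects both phospho-CREB, at about 43 kDa, and phospho-ATF-1, at about 35–38 kDa. Only their positions on the gel distinguish them. A single 34–45 kDa reading includes both bands, so it discards the information on which selectivity depends. Vehicle controls, unsaturated film and agreement between experiments would all look fine despite this.

Dividing by the separate total-protein blots cannot recover the distinction. One ratio is the summed phosphosignal over total CREB, and the other is the same sum over total ATF-1. Neither total should change appreciably in 30 minutes, so the two curves are one curve multiplied by different constants. Scaling changes the plateaus of a four-parameter fit but leaves its EC50 unchanged. This follows directly from the analysis and removes the entire tenfold difference.

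The shared curve will be weighted by how much inducible signal each band contributes. If the contributions and slopes are similar, its midpoint will be roughly threefold above the true CREB EC50 and threefold below the true ATF-1 value. If one band dominates, the midpoint will lie near that protein's value. Two transitions only tenfold apart will usually merge into a somewhat shallow sigmoid, so even the fit may give no warning.

As planned, the two EC50 values will be essentially equal, differing only through noise in the total-protein blots, and the peptide will falsely appear unselective. The remedy is to resolve the two bands, draw a separate box with local background subtraction around each, and divide each by its own total. Existing films can be reanalysed if the bands are distinct. Measured that way, the CREB EC50 should be about tenfold lower than the ATF-1 EC50.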